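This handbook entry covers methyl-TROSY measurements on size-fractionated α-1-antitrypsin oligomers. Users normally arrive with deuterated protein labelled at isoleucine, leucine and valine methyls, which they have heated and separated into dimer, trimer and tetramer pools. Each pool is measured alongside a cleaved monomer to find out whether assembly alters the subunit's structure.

1. Digest the monomer overnight at 37 °C with chymotrypsin (about 1:1.5 enzyme to antitrypsin, by moles), because P1–P1′ cleavage gives full strand insertion.
2. Allow extra protein, since much becomes covalent complex.
3. Do not substitute Glu-C to improve recovery. Its product lacks four inserted residues, displacing methyl peaks near sheet A's base by up to 0.3 ppm and making every pool look altered.
4. Inhibit the protease and purify by anion exchange to remove complex and intact monomer.
5. Match buffer and temperature across samples, because both affect shifts.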